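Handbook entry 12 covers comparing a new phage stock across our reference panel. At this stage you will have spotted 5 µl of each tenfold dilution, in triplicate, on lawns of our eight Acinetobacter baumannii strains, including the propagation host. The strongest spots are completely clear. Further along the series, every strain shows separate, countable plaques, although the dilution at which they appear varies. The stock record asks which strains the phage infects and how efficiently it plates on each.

A hurried reading of the clear spots would rate all eight strains alike, although their plating efficiencies may differ by orders of magnitude. The useful information is in the dilute spots.

Extra work is needed when an A. baumannii lawn shows nothing, or clears without ever resolving into plaques. The phage may still multiply on that strain in broth, which is checked by passaging a low dose and titrating on a host that gives plaques. Here every strain already has discrete plaques, which demonstrate repeated rounds of infection. No passaging is needed, so complete the record from the plates.

1. Confirm that the lawns are even and free of plaques outside the spotted areas. Stray plaques suggest splashes, contamination or a resident prophage.
2. For each strain, choose the dilution with the most plaques that can still be told apart. Merged plaques cause undercounting, while very small counts are noisy.
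3. Check that counts fall roughly tenfold at the next dilution, as expected when each plaque starts from one particle.
4. Calculate PFU/ml as plaques divided by (0.005 ml × dilution), writing the dilution as a fraction such as 10^-6. This puts counts from different spots on one scale.
5. Average the three replicates and note their spread, so that readers do not mistake counting noise for a strain difference.
6. Divide each strain's titre by the titre on the propagation host to obtain the efficiency of plating. Use the same dilution series for both, so that the stock's concentration cancels out.
7. Enter all eight strains as hosts, with their efficiencies, plaque appearance, medium and temperature. Plating depends on conditions, and the next person must be able to match yours.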